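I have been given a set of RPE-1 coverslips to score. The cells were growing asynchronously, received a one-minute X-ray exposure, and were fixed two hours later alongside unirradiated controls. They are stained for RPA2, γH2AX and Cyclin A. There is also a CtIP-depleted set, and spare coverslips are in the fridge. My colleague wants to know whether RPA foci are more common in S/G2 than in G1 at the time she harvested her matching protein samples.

Is one fixation enough for this? I would doubt it if these cells had spent six hours expressing a nuclease such as I-PpoI. Resection at those ribosomal DNA breaks starts mostly in S/G2, but G1 cells join in from about four hours, possibly because repaired sites keep being cut again. A late sample can then make the phases look alike, and I would need a series that included one and two hours.

Here the damage came from one minute of X-rays. Nothing in the cells recuts a repaired site, so the wait before fixation did not extend the treatment. The sample is also early, and it matches the moment she is asking about. I can score these coverslips in the ordinary way.

1. I will code the slides, image them with identical settings and outline the nuclei from the DNA stain.
2. I will call Cyclin A-positive nuclei S/G2 and negative nuclei mostly G1.
3. I will check that γH2AX rose in both groups, so that a lack of RPA cannot be put down to a lack of breaks.
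4. I will set the RPA threshold from the unirradiated controls, taking account of the foci that normal replication produces.
5. For each group, I will divide the number of damaged cells above that threshold by the total number of damaged cells, keeping independent experiments separate.
6. I will confirm that CtIP depletion lowers the signal, and stain a spare coverslip for RPA2 Ser4/Ser8 phosphorylation as further support for resection.

Then I will compare the two fractions. If the S/G2 fraction is consistently higher and the controls hold, I will report that resection foci are more common in S/G2 two hours after irradiation. That answers her question, and I have no reason to request more fixation times.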